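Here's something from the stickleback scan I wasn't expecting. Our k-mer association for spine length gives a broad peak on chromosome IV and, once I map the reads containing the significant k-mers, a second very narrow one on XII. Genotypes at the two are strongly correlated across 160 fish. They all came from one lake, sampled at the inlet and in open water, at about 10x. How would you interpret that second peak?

My best bet is that you have one locus, on IV, and the XII peak is sequence mapped to the wrong place. If one IV haplotype carries sequence the reference lacks there, such as a transposon or duplicated segment, its reads can land on a match on XII. Even a short shared repeat can be enough. That explains both the correlation and the narrowness, since a real second locus would usually bring linked flanking variants with it.

The main alternative is population structure, as inlet and open-water fish may differ in spines and at unlinked loci. Check the correlation within each habitat, then rerun with habitat and kinship included. If it persists within groups of similar ancestry, physical linkage is much likelier. Conditioning on IV alone won't distinguish these, because either could remove the peak.

Next, pool reads by IV genotype, since 10x is thin individually. An extra copy predicts XII depth rising from roughly two to three to four copies, excess apparent heterozygosity, and clipped reads at the peak's edges with mates on IV. A short repeat may give just a spike, with clipped tails that match nothing. Also search the assembled reads against other stickleback assemblies to catch repeats, missing sequence or a misplaced reference segment.

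Clipping alone won't tell you which site has changed, so sequence long-range PCR products across each in homozygous carriers and noncarriers, or use long reads from one homozygous carrier if they are repetitive. If IV holds extra sequence, add it to the reference and remap, which should remove the XII peak. I'd only pursue a second spine locus if depth is normal, mates stay on XII and unique flanking SNPs associate after correcting for structure.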